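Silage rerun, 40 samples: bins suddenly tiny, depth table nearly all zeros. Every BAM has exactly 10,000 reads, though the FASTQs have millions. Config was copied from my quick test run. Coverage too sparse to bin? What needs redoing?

Your test config is almost certainly still capping the input, so the sparse coverage is artificial. Exactly 10,000 reads in every BAM points to a subsampling setting, possibly written as 5,000 pairs.

Compare the config with the pipeline defaults, looking for a read limit, a test profile or paths to test files. Then count reads in the trimmed FASTQs and check the assembly log to find where the numbers drop.

- If only mapping was capped, keep the assemblies and redo mapping, the depth table, binning and everything downstream. Look for Bowtie2's -u or BBMap's reads= option.
- If the cap came before assembly, redo everything from the capped step, including assembly. Look for fastp's --reads_to_process or a seqtk sample step. An assembly much smaller than your previous one is the giveaway.
- If you can't tell, rerun from the raw FASTQs with a fresh production config.

Use a new output directory or force those steps to rerun, since the workflow may otherwise reuse the truncated files. Check for other test shortcuts too, such as reduced memory or time limits.

Before launching all 40, run one sample and confirm that the primary read count in samtools flagstat matches the trimmed input, allowing for any removal of unmapped reads. Its depths should then be well above zero for the longer contigs.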